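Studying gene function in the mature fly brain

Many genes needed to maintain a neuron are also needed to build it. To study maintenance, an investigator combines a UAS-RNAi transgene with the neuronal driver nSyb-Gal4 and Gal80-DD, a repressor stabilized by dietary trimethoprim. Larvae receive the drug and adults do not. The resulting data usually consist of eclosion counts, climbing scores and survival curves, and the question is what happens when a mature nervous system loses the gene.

A quick reading can mistake developmental injury for rapid adult degeneration. At the customary 25°C, trimethoprim leaves much of the driver's activity intact, so flies may eclose in normal numbers with neurons that are already damaged.

The remedy is to combine the drug with rearing at 18°C. Cooling probably lowers Gal4 output and may help cover the embryonic and pupal stages, which do not feed. Neither measure represses as well alone.

Prepare food by vortexing solid trimethoprim into molten medium at 50°C to 1 mM, or 0.29 g/L. It keeps for a week, covered, at 4°C. Establish experimental and control-RNAi crosses on it at 18°C, and allow about three weeks for development through pupation. Transfer newly eclosed adults to plain food at 25°C. Measure climbing on day 1 and weekly thereafter in at least five cohorts of 10–15 males per genotype, and verify induction by immunostaining a reporter on days 1 and 7.

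Two observations test whether onset was really delayed. First, day-1 climbing should equal that of controls. Second, a cellular phenotype of the RNAi itself should stay near background until adulthood. Score it in larvae raised with and without drug at each temperature, then in day-1 and aged adults. An undetectable reporter is insufficient, because a little RNAi can still do harm. Whole-head qPCR is also insufficient, because non-neuronal transcripts mask neuronal loss.

The evidence for this regimen is narrow, and Gal4 lines differ in temperature sensitivity, so each new combination needs a pilot. Even a successful one shows that early knockdown is greatly reduced, without proving it absent. The temperature shift can confound circadian or thermal work, and the antibiotic can confound microbiome or immune work. Among the alternatives, GeneSwitch can leak without inducer, while temperature-sensitive Gal80 requires holding adults near 29°C, which speeds aging.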